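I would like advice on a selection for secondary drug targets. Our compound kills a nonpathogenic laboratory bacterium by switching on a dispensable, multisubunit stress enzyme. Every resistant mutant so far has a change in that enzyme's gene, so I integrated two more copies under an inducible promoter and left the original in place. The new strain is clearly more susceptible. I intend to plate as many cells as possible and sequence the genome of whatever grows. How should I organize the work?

Your compound needs a working assembly of several subunits, and all three genes feed the same subunit pool. An ordinary missense change that spoils assembly can therefore trap good subunits in inactive complexes. One mutation may suffice, so multiplying three mutation frequencies is misleading, as is treating dominant alleles as rare exceptions. Resistance may be just as frequent as before. Greater susceptibility shows only that the added copies function.

First, measure the enzyme in the parent and the new strain, with and without inducer, each with and without compound. Use the differences to estimate what each locus supplies during exposure. If the compound induces the native stress promoter, that copy may far outproduce both additions.

Second, run a pilot on independent cultures beside the parent. Calculate expected colonies as cells plated times the parent's frequency. At 10⁻⁶, spreading 10⁷ to 10⁸ cells gives a countable 10 to 100 per plate.

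Third, determine minimal inhibitory concentrations over a wide range, with inocula well below the reciprocal of that frequency. Tentatively attribute high resistance to the most expressed copy and intermediate resistance to weaker ones. An intermediate value does not itself indicate another target.

Fourth, sequence each copy and its promoter separately in isolates from every class. Send only those with all copies intact for genome sequencing, and expect few or none.

Fifth, test dominance by adding purified mutant protein to a fixed amount of wild type, from equal amounts to a fourfold excess, and measuring drug-stimulated activity. Include an unrelated protein as a control, and confirm mixed complexes using different tags and native-gel immunoblots.

If the pilot frequency has not fallen, rethink the strain before scaling up. Equalizing expression is untested, and even weak copies can yield resistant mutants. The evidence behind this advice is limited, so let your pilot decide, and do not assume it extends to monomeric targets or inhibitors.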